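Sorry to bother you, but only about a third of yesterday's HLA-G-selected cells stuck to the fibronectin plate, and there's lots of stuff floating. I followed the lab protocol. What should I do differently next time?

You may have done nothing wrong. These preps often carry syncytial fragments and dying cells that inflate the count and then float, and primary EVTs never all attach. Next time, I'd try these in order.

1. Clean up before counting. Wash twice at 200 to 300 g for five minutes, and count with AO/PI so that you seed by live, mononucleated cells. Leave large multinucleated bodies out of the count. In first-trimester villous digests these are usually syncytial fragments, which stain weakly for HLA-G, so a second column may just recapture them.
2. Go gently on the digest, since excess trypsin damages adhesion proteins. Use the shortest time in your protocol, quench promptly and keep selection cold and quick.
3. Coat with fresh fibronectin at about 20 µg/ml for an hour at 37°C. Seed around 100,000 cells/cm² in warm medium, with the EDTA-containing bead buffer washed out, and leave undisturbed overnight.

Today, stain some floaters with AO/PI before discarding them. Mostly multinucleated fragments suggests carryover, dead whole cells suggests harsh handling, and live single cells suggests the coating, so try those in a freshly coated well. If fibronectin keeps failing, try thin Matrigel.

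Give the attached cells a gentle medium change. If they're spreading, they're probably fine to use.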